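When the quickest cases decide how long an experiment lasts, slower ones are scored as failures. Learn two examples together.

Cancer lines exposed to an inhibitor of the enzyme MTAP may seem unaffected at day six, when a known sensitive line responds, and yet be strongly inhibited by day twelve. They possibly buy time by making extra enzyme.

Methane-producing microbes may start on fully carbon-13-labelled hexadecane weeks later than on the unlabelled hydrocarbon, for reasons unknown. Collecting both cultures together can leave too little labelled DNA to analyse. The examples share a scheduling error, whatever their mechanisms.

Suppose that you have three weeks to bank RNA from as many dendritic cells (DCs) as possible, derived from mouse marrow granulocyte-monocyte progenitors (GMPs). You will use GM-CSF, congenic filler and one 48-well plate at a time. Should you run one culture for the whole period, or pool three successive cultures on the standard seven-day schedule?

The second plan applies a general timetable to one particular population. If that population is slow, repeating the short run just repeats the shortfall.

| Part | Inhibitor | Microbes | Marrow |
|---|---|---|---|
| Sets the date | Fast line | Unlabelled culture | Monocyte-dendritic cell progenitors (MDPs) |
| Runs late | Slow line | Labelled culture | GMPs |
| False verdict | Resistant | Little uptake | Poor DC source |

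Three short cultures would each be discarded before their main output appeared.

Choose the single long culture. MDP-derived DCs peak by about day 7, whereas GMP-derived DCs peak after the second week. Put 500–1,000 GMPs and 50,000 filler cells in each well, and replenish half the GM-CSF medium every three to four days. Aim for days 16–21, guided by donor DC counts in replicate wells. Sort live, donor-marked, CD11c-positive, MHC II-high cells, which should be mainly CD32b-positive.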